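To find which cells in a digested tissue produce a chemokine, the natural approach is to block secretion with brefeldin A, fix, permeabilize, stain for flow cytometry, and call the bright cells producers. But this "intracellular" stain also detects surface protein, which can make up most of one subset's signal. Brefeldin A does not strip bound protein, and an isotype control cannot distinguish surface from internal protein.

In collagenase-digested B16-F10 mouse melanoma, after about four hours in brefeldin A, two PDGFRα-positive fibroblast subsets stain strongly for CXCL12: CD34-high cells and CD34-low αSMA-low cells. Both are brighter than the CD34-low αSMA-high stromal cells. Yet Cxcl12 transcript is enriched in the CD34-high cells, and most of the signal from the CD34-low αSMA-low cells is on the surface. Tumor and endothelial cells also stain for CXCL12.

The CD34-low αSMA-low cells may capture CXCL12 released by other cells, but this isn't established, and they could instead be retaining their own product. Don't assume that the surface pool exists in the intact tumor, since binding could occur during warm processing.

When assigning CXCL12 production, run a surface-only stain alongside the permeabilized stain. Split each digest, staining one aliquot cold and intact and the other after permeabilization, with the same antibody and a background control for each. This exposes a mostly external signal that the permeabilized stain alone simply scores as high.

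For independent evidence of production, check transcripts in each subset. Single-cell RNA sequencing works, or you can run qPCR on sorted cells beside a known producer. A subset with ample transcript remains a candidate producer even when its protein is mostly on the surface.

The mismatch does not affect every secreted factor. In the same fibroblasts, complement C3 protein and transcript both point to the CD34-high subset. How far the surface problem extends to other chemokines, tumor models, human tissue or digestion protocols isn't established, so start with the paired stains there too. Where surface signal is near background in every subset, the usual permeabilized stain is still appropriate.

Do not call a subset a CXCL12 producer from a bright permeabilized stain alone. When its signal is mostly on the surface, report it as carrying surface-associated CXCL12, and withhold the producer label unless independent evidence, such as transcript data, supports it.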